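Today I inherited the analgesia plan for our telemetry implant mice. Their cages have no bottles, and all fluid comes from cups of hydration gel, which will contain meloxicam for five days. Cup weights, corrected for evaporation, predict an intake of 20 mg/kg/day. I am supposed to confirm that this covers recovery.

A daily cup weight hides the fact that mice take most of their fluid in darkness. With meloxicam's 2.3-hour half-life, six hours without intake leaves 0.5^(6 ÷ 2.3), about a sixth. I should therefore expect daytime levels below the estimated therapeutic range with gel too. Five days at this dose also risks gut injury and severe illness, especially in females, so I won't enrich the cups. I'll ask our veterinarian about another drug or route, then check the replacement's plasma levels at the end of both night and day.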